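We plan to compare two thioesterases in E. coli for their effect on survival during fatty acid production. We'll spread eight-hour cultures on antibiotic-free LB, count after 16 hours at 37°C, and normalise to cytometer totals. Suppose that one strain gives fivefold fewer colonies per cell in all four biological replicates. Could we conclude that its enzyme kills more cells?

Reviewers often ask whether plasmid loss stopped cells from growing on the plates, but without antibiotic it wouldn't.

I would look harder at giving both groups the same short time to prove themselves. That is fair only if they start equally promptly, because otherwise the score blends speed with ability. In odour tests, touch-insensitive worms linger in clumps after washing while normal ones head off, so the mutants probably seem less attracted than they are.

Your lingerers would be living cells with no visible colony at 16 hours. If one strain has more of them, you'll overstate its death rate in every replicate, and perhaps blame the wrong enzyme.

All you could conclude is that fewer colonies had appeared by then. Producers like yours can keep yielding colonies for around five days, probably because damaged cells restart at different times. The lag varies between strains, and a slow one can prove much more viable, though slowness doesn't guarantee it.

Mark the 16-hour colonies, wrap the plates against drying, and recount daily at room temperature. Reserve at least five days, ending after two days in a row with no increase in either strain. Claim a difference in culturable fraction only if it remains in those final counts.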